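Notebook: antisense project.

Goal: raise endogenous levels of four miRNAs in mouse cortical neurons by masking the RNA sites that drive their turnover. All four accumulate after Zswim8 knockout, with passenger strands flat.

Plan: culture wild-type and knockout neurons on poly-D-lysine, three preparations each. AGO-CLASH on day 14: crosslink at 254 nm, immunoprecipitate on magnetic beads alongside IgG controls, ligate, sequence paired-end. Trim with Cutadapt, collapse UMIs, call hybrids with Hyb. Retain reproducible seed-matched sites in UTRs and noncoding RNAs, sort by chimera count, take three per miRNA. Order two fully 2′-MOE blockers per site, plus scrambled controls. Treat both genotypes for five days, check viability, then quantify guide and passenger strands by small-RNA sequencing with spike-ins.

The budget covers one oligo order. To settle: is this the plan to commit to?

If the blockers arrived, the neurons stayed healthy and no miRNA rose, where would I look first? Probably not at the premise, since guides accumulating with flat passengers after Zswim8 loss points strongly to target-directed degradation. Delivery could limit the effect, but five days is reasonable for modified oligos in neurons, and uniform 2′-MOE should mask sites without recruiting RNase H. Treating knockouts also helps expose effects outside the pathway.

That leaves site selection, which none of the controls tests. Chimera counts reflect transcript abundance, occupancy and ligation efficiency, so ordinary seed-matched targets will probably dominate. A degradation trigger usually also pairs extensively with the miRNA's 3′ end, across a central mismatch or bulge. It can be scarce because it acts repeatedly, and in wild-type cells it promotes destruction of the very complex I need to capture. The top three could therefore be real, reproducible binding sites that have nothing to do with turnover, though results differ between labs on how poorly counts predict triggers. The knockout libraries offer a remedy, because trigger complexes should persist there.

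I also wonder about discarding coding sequences. Translating ribosomes make those sites less favourable, but nothing about the pairing mechanism rules them out, and a discarded trigger cannot be rescued by better ranking. This is the smaller risk, though retaining them costs almost nothing. Redundant triggers could blunt individual blockers too, but the same oligos could be pooled later without another order.

I'd commit after two changes to the analysis, both before ordering. First, rank sites by extensive 3′ pairing together with enrichment in knockout over wild type, normalised to each miRNA's total chimeras, using raw counts only as evidence of reliable detection. Second, admit coding-region sites to that ranking. Then take three per miRNA and proceed as written. I'm fairly confident that sorting by count alone carries a serious risk of wasting the order, and moderately confident that the revised list will contain triggers, though perhaps not for all four miRNAs.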